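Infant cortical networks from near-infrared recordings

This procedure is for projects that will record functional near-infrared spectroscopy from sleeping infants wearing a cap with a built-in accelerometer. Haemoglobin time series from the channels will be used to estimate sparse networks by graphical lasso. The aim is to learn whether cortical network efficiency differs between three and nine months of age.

1. Fit density-matched networks twice, once after regressing the all-channel mean from every channel. In young-adult fMRI with 90 regions, this weakens motion correlations that graphical lasso leaves at about 5–25% density. Infant optical recordings need their own test.
2. Skip adding the mean as a node, which doesn't help in that fMRI setting.
3. Correlate efficiency with accelerometer-measured movement across infants, since movement could imitate development.
4. Keep the plain fit if its correlation is tightly bounded near zero. Otherwise, adopt regression if it weakens the correlation.
5. Because reduced dependence doesn't certify accuracy, report both age comparisons.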